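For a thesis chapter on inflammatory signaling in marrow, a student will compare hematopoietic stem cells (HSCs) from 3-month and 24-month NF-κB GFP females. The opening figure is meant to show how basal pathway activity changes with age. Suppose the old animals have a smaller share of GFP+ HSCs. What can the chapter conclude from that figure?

Let B be the number of gated HSCs above the GFP threshold and D the number below it. The cytometer reports P = 100 × B/(B + D).

Increase signaling in every dim cell without crossing the threshold, and P stays put. Add dim cells, and P drops although no bright cell has changed. A smaller P is therefore arithmetically compatible with greater average signaling. Indeed, in one NF-κB GFP line, P falls with age while separately assayed endogenous indicators rise.

It follows that the student needs the cells' own outputs. She should measure Il6 mRNA, surface IL-6R and surface TLR4 in fresh HSCs, add phospho-p65 in stem and progenitor (LSK) cells, and judge their shared direction, since each is an imperfect proxy. She should also log P while sorting total HSCs from untreated mice and assay several NF-κB targets, including Il6, in them. Contrary age trends mean P cannot be presented alone.

Stimulation and replating assays can describe the reporter without proving why P drops. The chapter should lead with the endogenous panel.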